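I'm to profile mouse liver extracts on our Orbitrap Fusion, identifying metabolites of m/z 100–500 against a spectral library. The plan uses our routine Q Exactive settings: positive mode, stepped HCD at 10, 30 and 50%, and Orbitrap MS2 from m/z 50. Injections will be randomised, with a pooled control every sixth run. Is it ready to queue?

Drift is the usual objection, but randomisation and the pooled controls cover that. I'm less comfortable with borrowing a tenfold mass window from a different instrument. Two machines can accept identical limits yet deliver different portions of what lies between them.

Starting at 50 is fine on a Q Exactive. On a Fusion, detection can fall away beyond about five times the first mass, probably because the whole span isn't transmitted well. My precursors above 250 could therefore lose the large fragments that identify them, while good matches for small compounds would persuade me that all was well.

So it isn't quite ready. I'll provisionally move the first mass to 85. Not every lab sees this loss, so I'll first inject phenylalanine, glutathione and palmitoylcarnitine at 50, 70, 85 and 100, leaving energy and filling alone. If heavy fragments and surviving precursors gain absolute intensity as the start rises, the window was costing me those ions. I'll take the lowest start that keeps them, which could be 100 for my largest compounds. Fragments below that get their own scan from 50, restricted to precursors under 250 and tested before I queue the livers.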